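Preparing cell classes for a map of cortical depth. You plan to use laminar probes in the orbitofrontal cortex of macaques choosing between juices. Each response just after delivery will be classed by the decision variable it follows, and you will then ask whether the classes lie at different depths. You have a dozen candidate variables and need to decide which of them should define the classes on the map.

The main risk is letting the highest cluster-matching score decide how many classes exist. In such data, maximising adjusted mutual information (AMI) beyond two clusters yields about half as many variables as regression, and different ones. Any omitted variable's responses would be filed under other classes, which could blur a depth pattern. The methods aren't compared on equal terms, however, and the true count is unknown.

1. Average task-related responses by trial type in one window. Pool only sessions with identical trial types and similar relative values, splitting bimodal groups and removing outliers.
2. Centre responses and variables and scale them to unit length. Add mirrored responses if encoding can take either sign.
3. Run spherical k-means over a range of cluster counts, giving partitions U. Confirm clustering by comparing silhouettes with those from responses shuffled within pool and trial type.
4. For each subset, assign responses to the nearest signed variable by cosine similarity, giving V. Note any variables forced to enter together.
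5. Calculate AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy. Average over pools, weighted by size.
6. Examine the full grid of cluster and variable counts, and jackknife over pools. After mirroring, disregard two-cluster peaks, which are probably artefacts.
7. Run regression on the same responses, adding variables while each explains at least another 5% of responses.
8. Draw the map using the best subset at each size.

If the depth pattern changes with the count, test both methods on simulations with planted variables and your trial types, correlations, noise and session variability. Undercounting by AMI favours trying regression's count first, whereas correct recovery means taking a low peak seriously and comparing the methods within one window.

By default, present the map for AMI's best subset at regression's count, with the other sizes and the peak alongside.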